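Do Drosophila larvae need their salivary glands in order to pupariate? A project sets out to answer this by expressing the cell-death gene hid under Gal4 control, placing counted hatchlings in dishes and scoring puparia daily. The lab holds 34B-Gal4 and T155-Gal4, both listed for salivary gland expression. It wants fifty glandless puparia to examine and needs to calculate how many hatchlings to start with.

A hatchling becomes a glandless puparium only if it loses its glands, retains its vital tissues and manages to feed. Each condition fixes part of the design.

Hid is made wherever Gal4 is active, so survival reflects the driver's entire pattern. With 34B, T155, AB1 or C147, no larvae survive, presumably through damage elsewhere. If a fraction p pupariates, n hatchlings yield about np puparia, and increasing n achieves nothing when p is zero.

We therefore need gland activity alone. The GawB vector seems to carry a cryptic gland enhancer, to which enhancer traps add other tissues. GawB-derived hsp70-Gal4 shows constitutive gland activity, while its body-wide activity requires heat. It follows that we should cross this driver to UAS-hid with UAS-nuclear-GFP, give no heat shock, and rear at 25°C, always below 30°C. Reporter-only controls should show fluorescent glands alone, and hid larvae should lack them.

Feeding probably depends on lubrication by the glands, so we supply fresh, moist yeast paste.

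Finally, p has no established value. Estimate it in a pilot, take its lower confidence limit L, and start with n ≥ 50/L.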